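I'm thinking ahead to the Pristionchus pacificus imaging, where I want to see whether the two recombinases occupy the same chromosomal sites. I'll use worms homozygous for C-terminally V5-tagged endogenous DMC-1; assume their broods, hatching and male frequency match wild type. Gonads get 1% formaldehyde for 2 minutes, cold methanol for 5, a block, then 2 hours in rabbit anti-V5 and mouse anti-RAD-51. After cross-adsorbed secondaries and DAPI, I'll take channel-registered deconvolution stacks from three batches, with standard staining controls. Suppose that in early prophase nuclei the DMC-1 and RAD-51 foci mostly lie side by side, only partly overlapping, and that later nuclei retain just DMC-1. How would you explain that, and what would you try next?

If this pattern proved misleading despite clean controls, the first place to look would be the tag, since staining controls cannot show whether tagged DMC-1 behaves normally. However, a tag that displaced most DMC-1 from its working sites should impair crossing over, producing dead embryos and extra males. Normal broods, hatching and male frequency make that unlikely, although slightly slower turnover remains possible. Anti-V5 background would appear in untagged gonads, and would hardly form stage-specific foci consistently beside RAD-51.

A second hidden step is epitope access. Antibodies might label only part of a mixed filament, or miss RAD-51 in later nuclei. That would require masking strong enough to split most early foci and then erase one protein selectively, which is unlikely after such light fixation, particularly when DMC-1 remains accessible in the same nuclei. Residual chromatic shift could also separate coincident signals, but it would displace neighbouring pairs in a common direction. Registration errors should be roughly tens of nanometres, against the hundred or more needed for visibly adjacent foci.

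The likeliest explanation is therefore biological. RAD-51 and DMC-1 occupy adjacent, distinct domains at the same recombination sites, either on different stretches of resected DNA or on opposite ends of a break. RAD-51 then leaves earlier, while DMC-1 remains on later intermediates, consistent with an early supporting role for RAD-51 and a longer role for DMC-1 in exchange between homologues. Fixed images alone do not prove those roles or identify which DNA end carries each protein. The next steps are to measure pair distances and orientations by stage against randomized positions, confirm that both kinds of foci require SPO-11, and stain each recombinase in a mutant lacking the other. Super-resolution imaging with an axis marker and COSA-1 would then refine the geometry and show whether late DMC-1 marks future crossovers.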